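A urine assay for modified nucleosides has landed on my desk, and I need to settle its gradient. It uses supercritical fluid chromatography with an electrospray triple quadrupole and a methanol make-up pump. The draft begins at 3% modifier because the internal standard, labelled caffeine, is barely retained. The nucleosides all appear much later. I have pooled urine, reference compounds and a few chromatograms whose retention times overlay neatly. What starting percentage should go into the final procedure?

The first nucleoside should decide the start. Holding caffeine back at 3% makes it elute in CO2-rich mobile phase, where the spray can pulse even with the make-up pump running. Those neat retention times cannot tell me whether its area is reliable, and I will be dividing every result by that area. For independent errors, the relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²), so one noisy standard spoils the whole panel.

1. I will scout up to 50% modifier on a hybrid-silica diol column at 40 °C, with 20 mM ammonium formate in methanol, and check that all my targets are detected.
2. I will subtract the gradient delay from the first nucleoside's retention time and read the programmed modifier percentage at that corrected time.
3. I will set the start a few points lower. If the nucleoside needs 17%, I will try 13%. This is the change that matters most, and it shortens the gradient too.
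4. I will inject spiked pooled urine six times at the new start and six times at 3%, then calculate RSDs for the raw caffeine area, the nucleoside areas and the ratios. Scatter limited to early peaks would point to pulsing, particularly if their UV areas hold steady.
5. I will check that the early nucleosides stay resolved and that caffeine is clear of the solvent front. If caffeine is lost in the front, or the ratios are noisier than the raw nucleoside areas, I will switch to a standard that elutes among the targets. It must be isotope-labelled if it occurs in urine.

Support for a higher start is still preliminary, and some columns and interfaces may not show the problem, so my replicates will decide the final number. If the nucleosides turn out to need low modifier to separate, I cannot use this remedy.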